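A duplicated stretch of human DNA has a seam where its copies meet. Long reads can reveal seams that short reads miss. Most of these are perfectly distinctive, yet few clean short reads cross them, probably because they sequence poorly.

In soil surveys, bacteria are counted by copying a shared gene. A group that fits the primers badly on paper can come out overrepresented, possibly because its competitors copy worse still. Both readouts mix abundance with ease of recovery.

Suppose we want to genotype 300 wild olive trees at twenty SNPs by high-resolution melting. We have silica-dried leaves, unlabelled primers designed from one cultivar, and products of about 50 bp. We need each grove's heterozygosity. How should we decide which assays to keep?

A tree's two alleles compete in one tube, like those bacteria, and whichever is recovered poorly fades, like the seam. Here a wild chromosome may differ from the cultivar beneath a primer, probably delaying its amplification. We would count too few heterozygotes.

Soil shows how unreliable predictions from primer sequence are. For melting, modest evidence says that even a 5' mismatch can push a heterozygote's curve toward the homozygote of the perfectly matched allele. So screen two dozen diverse trees, expecting one heterozygote shape per assay. If a second survives repetition, use outside primers to sequence about 500 bp from an odd heterozygote, a normal one and a homozygote. Replace any assay whose primer sites vary.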